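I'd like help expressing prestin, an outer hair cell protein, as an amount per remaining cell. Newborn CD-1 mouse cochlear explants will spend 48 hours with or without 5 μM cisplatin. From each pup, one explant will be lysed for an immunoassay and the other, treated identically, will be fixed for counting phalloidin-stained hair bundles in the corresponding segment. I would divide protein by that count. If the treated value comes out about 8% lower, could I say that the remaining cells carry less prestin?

A phalloidin count comes from actin-rich bundles at the tissue surface, and it records a bundle whether or not a cell body sits below. In newborn CD-1 explants given your cisplatin exposure, somewhat under a tenth of outer hair cells have a bundle with no detectable body. Your denominator would include them. If they contribute little prestin, that alone could produce a drop of about the size you hope to interpret.

1. Fix and permeabilize the counting explants from both groups.
2. Label bodies with rabbit anti-myosin VIIa at 1:1000, followed by Alexa Fluor 488 anti-rabbit at 1:500. Label bundles with TRITC phalloidin at 1:1000.
3. Focus through a fixed length matching the lysed segment, and count only cells with both bundle and body.
4. Divide each prestin measurement by its partner's count.

An undetected body might still be present and hold protein, so describe the result as prestin per cell with both structures. Also calculate the ratio using all bundles, and claim a reduction only if it holds with both denominators.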